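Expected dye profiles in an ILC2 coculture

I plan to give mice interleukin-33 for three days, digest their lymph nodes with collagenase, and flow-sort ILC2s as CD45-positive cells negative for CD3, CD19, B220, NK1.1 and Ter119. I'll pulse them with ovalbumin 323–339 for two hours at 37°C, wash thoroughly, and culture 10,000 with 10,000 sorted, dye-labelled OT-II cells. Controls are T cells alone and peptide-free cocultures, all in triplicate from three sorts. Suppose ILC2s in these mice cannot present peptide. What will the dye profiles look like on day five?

The peptide-pulsed cocultures will most likely show clear proliferation, with several peaks of diluted dye, even though the ILC2s cannot present. T cells alone and peptide-free cocultures should remain largely in one bright, undivided peak, with poorer survival.

The reason is what else falls in your gate. A few stray dendritic cells might be tolerable after a stringent sort, but this one actively collects them. Conventional dendritic cells are CD45-positive and negative for all five exclusion markers, and collagenase releases them efficiently from lymph nodes. With neither CD11c exclusion nor a positive ILC2 marker, they will probably be a substantial fraction of the sorted cells, even after interleukin-33 has expanded the ILC2s.

The 323–339 peptide loads directly onto their I-Ab and stays bound through washing. Roughly a hundred to a few hundred dendritic cells, only 1–3% of your input, can drive obvious OT-II division in five days. Your controls would not expose this, because the response really is peptide-dependent, and all three sorts would share the same contamination. You would appear to have shown presentation by ILC2s.

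Add CD11c, CD11b, Gr-1 and FcεRI to the exclusion channel, select positively for CD127 with ST2 or ICOS, and check purity after sorting. Adding back graded numbers of pulsed dendritic cells will show how much division any remaining contamination could explain. With a clean sort, non-presenting ILC2s should leave the T cells essentially undivided.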